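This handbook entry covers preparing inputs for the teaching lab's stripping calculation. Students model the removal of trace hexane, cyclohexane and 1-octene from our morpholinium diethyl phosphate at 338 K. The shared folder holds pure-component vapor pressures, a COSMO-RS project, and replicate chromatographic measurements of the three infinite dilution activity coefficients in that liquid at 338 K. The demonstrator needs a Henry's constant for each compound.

1. Match each solute, the liquid and the temperature to the measurements, because only gaps need predicting. Predicted hydrocarbon values in diethyl phosphates need care: BP-SVP-AM1, the cheapest level, is usually closest but low, BP-TZVP is lower, and BP-TZVPD-FINE exaggerates alkanes roughly tenfold, though it suits alcohols, ketones and ethers best. Here every value has been measured, so no level needs choosing.
2. Average the replicates for each compound and use them directly. Good chromatographic values are uncertain by around a tenth, whereas predictions can be out by a factor of two.
3. Calculate H = γ∞ × p_sat, using the vapor pressure at 338 K. At low pressure, this gives the constant in p = Hx.
4. Count each ion pair as one solvent molecule in x, because the measurements use that convention.
5. Report H with its measurement uncertainty, so students can carry it through their calculation.
6. Revisit this entry if an unmeasured solute is added. Reports on the levels disagree, so test all three against measured members of its family at that point.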